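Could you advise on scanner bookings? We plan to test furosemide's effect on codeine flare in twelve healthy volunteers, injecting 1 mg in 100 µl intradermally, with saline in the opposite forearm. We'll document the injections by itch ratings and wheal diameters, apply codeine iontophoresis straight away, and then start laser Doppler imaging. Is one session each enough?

Your injections are being assessed only through signs that need more than a change in blood flow, and such tests miss whatever fails the added condition. The copper pump ATP7A, for instance, can be plentiful yet invisible to staining unless concentrated in one compartment. Likewise, dilation without sensation or leakage would escape your records and masquerade as a stronger codeine response.

Skin can flare without itch or wheal. Saline gives about 3 cm², and your dose can add 3–4 cm², possibly through unfelt nociceptor activity. Not every lab agrees, so book a second session to check both injections without codeine. In both sessions, scan before injecting and at matching one-minute intervals afterwards. Then compare each volunteer's drug-minus-saline difference with and without codeine.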